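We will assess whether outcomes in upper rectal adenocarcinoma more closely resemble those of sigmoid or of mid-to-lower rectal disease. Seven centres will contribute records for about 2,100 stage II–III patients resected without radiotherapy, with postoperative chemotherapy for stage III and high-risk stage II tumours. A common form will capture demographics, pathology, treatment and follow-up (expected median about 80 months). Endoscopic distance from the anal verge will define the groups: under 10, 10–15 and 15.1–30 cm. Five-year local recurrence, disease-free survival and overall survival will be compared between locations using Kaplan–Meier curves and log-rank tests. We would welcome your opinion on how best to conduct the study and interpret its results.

Stage mix could create differences between locations, so its likely size matters. Suppose, roughly, that five-year disease-free survival is 80% in stage II and 60% in stage III, with local recurrence of 4% and 10%. A substantial 15-point excess of stage III in one group would shift disease-free survival by three points and local recurrence by one. That could explain a small survival gap, but hardly a doubling of local recurrence.

Events are scarcer than patients. With roughly 700 per group, recurrence rates of 4% and 10% give about 28 and 70 events. That six-point difference comfortably exceeds its uncertainty of about three points, whereas 3% versus 4% would remain unresolved. Follow-up of 80 months is ample, since most recurrences appear within three years.

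Excluding irradiated patients may remove the most threatening low tumours, depending on each centre's practice. This would tend to narrow a mid-to-lower rectal disadvantage, making an observed excess credible but similarity across all three groups less informative.

The study is reasonable as planned. The Kaplan–Meier comparisons should be accompanied by stage- and centre-adjusted estimates, a common definition of local recurrence, and each centre's radiotherapy criteria. Resemblance should be judged from the confidence intervals for upper rectal disease against each neighbour, since a non-significant log-rank test does not establish equivalence. Local recurrence will probably discriminate best, with upper rectal tumours lying nearer sigmoid disease and survival differing less clearly. The conclusion will apply to patients selected for surgery without radiotherapy.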